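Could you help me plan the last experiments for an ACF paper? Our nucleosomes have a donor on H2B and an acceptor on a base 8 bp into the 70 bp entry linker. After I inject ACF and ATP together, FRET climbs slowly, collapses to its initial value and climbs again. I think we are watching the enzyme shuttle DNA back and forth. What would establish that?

Such cycles can come from true reversal, from binding alone, or from a dye that resists entering the core until the DNA slips back. Your injection cannot separate these.

1. Test the substrate first. Remodel your construct, an unlabelled copy and an exit-labelled copy with identical linkers and conditions. On a native gel, compare product positions and product signal divided by total nucleosome signal. Evidence for dye obstruction is slim and inconsistent across labs, so check it with ACF.
2. Image nucleosomes alone, with ACF, with ACF and a non-hydrolysable analogue, and with ACF and ATP. Compare peaks and collapse frequencies in one labelling class, excluding blinking and bleaching. Binding may supply half the climb and equally frequent collapses, so only the surplus counts towards hydrolysis.
3. If your construct lags on the gel, describe the cycles as possible abortive attempts. Measure steps with an exit-side dye, retaining the long entry linker.
4. Change the dye or its attachment, and see whether sliding and collapses change together.

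Shuttling remains reasonable if sliding is normal and collapses need ATP.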